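Double-stranded RNA added around HeLa cells kills very few of them. Yet the signal that it raises in their endosomes, the compartments that take it up, turns lethal once protein synthesis stalls. Tested in unstressed cells, that signal seems unimportant.

Heart tissue can likewise give normal voltages when paced slowly, then lose voltage at fast rates. A slow map alone dismisses real abnormalities. In each case, an undemanding test conceals what happens under strain.

**Worked case**

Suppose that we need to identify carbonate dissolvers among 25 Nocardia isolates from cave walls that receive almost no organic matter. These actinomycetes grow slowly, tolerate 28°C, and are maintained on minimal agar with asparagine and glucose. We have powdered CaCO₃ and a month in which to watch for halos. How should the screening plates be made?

Copying the maintenance recipe would test organisms from a harsh habitat only in comfort, where some responses never appear. Sugar feeding would be our slow pacing, and dissolvers might be recorded as inactive.

No shared mechanism is implied, but a relative gives grounds for suspicion. In cave Streptomyces, glucose promotes clearing on dilute nutrient agar yet suppresses it, for unknown reasons, on minimal medium.

To find out about Nocardia, prepare minimal agar with 2 g/l CaCO₃ and no added sugar, and an identical batch with 5 g/l glucose. Incubate every isolate on both for four weeks beside uninoculated plates. Suppressed strains should grow on both but clear only the sugar-free plate. Accept a halo on either.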